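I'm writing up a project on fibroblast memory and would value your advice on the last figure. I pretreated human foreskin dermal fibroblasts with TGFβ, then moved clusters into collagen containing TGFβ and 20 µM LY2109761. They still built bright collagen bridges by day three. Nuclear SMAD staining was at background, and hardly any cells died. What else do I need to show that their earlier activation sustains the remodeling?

Most people would accept a high dose backed by SMAD and survival data, but that overlooks remodeling caused by the compound. At 20 µM, LY2109761 can activate MEK–ERK and make healthy, SMAD-silent fibroblasts remodel, whereas about 2 µM suppresses them. Your apparent memory could be entirely a dosing effect.

Make the last figure a titration. Use five threefold steps down from 20 µM, each with and without TGFβ added 90 minutes afterward. Include vehicle and TGFβ-only gels, and equalize DMSO at 0.2% or below.

Score bridge inhibition as (TGFβ alone − TGFβ with drug)/(TGFβ alone − vehicle), and show every point. Also blot for phosphorylated and total ERK. Judge memory at the lowest dose that silences SMAD and reduces bridging without raising ERK or harming cells, and against your vehicle gels.

If bridges fade near 2 µM, return at 20 µM and exceed baseline with drug alone, your original result does not demonstrate memory. Evidence on where the reversal starts is sparse, so simply halving your dose is not enough.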